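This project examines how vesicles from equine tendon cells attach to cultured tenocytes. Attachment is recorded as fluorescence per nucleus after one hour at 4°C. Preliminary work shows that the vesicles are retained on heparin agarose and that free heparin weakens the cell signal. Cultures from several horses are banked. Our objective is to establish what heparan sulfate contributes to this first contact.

**Hypothesis.** The test will be two-sided. Heparan sulfate (HS) can obstruct vesicles that heparin captures and inhibits, and heparin's heavier sulfation makes it a poor proxy. In fibroblasts, removal from cells or vesicles can double attachment or somewhat more. Findings vary among laboratories, so the analyst must establish the direction for tenocytes.

**Acquisition.** Exposure will be fixed using digested pilot wells, with a linear response required between one tenth and five times mock. Saturation would understate a gain.

**Treatments.** Cells will receive heparinase I at 1.2 milliunits/mL and heparinase III at 0.6 for one hour at 37°C, alongside mock and chondroitinase ABC wells. Vesicles will separately receive half doses overnight at room temperature, then be repurified and matched to their mocks by count. Staining and ELISA will verify removal.

**Estimation.** We will use one threshold per experiment, average ln(treated/mock) across horses, and exponentiate. Log ratios will be t-tested against zero. A fold change reliably above one will support a barrier, and one below will support an attachment role. Neither establishes uptake.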